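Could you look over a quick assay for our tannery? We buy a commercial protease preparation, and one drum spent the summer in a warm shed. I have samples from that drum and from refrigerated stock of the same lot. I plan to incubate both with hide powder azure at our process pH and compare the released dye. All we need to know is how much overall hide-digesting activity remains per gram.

Go ahead with hide powder azure. It can mislead when used to classify Pseudomonas aeruginosa for loss of LasR-controlled proteases, because deficient isolates may still digest it. That job calls for casein and elastin. You want overall hide digestion, which is what this substrate measures.

Run replicate dilutions of both samples with equal substrate, temperature, shaking and time, alongside an enzyme-free blank. Centrifuge and read A595. Within the linear range, divide the warm drum's blank-corrected signal per gram by that of the refrigerated stock. That ratio is the fraction of activity remaining.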